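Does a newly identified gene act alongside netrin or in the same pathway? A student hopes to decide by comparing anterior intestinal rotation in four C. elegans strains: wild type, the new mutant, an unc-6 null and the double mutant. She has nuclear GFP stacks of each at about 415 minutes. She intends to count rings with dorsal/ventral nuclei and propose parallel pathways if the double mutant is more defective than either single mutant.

**Question 1. Can her counts support that conclusion?**

They cannot, because nuclei may lie dorsal and ventral while their cells remain left and right. The unc-6 mutant will appear mildly affected even though int3 and int4 almost always fail. A second mutation that merely changed nuclear position could then seem to enhance a rotation defect that was already nearly complete. The error in other genotypes is unknown, so she cannot assume it cancels. She could check it by scoring nuclei and membranes in the same embryos.

**Question 2. How should she obtain reliable calls?**

She should put an intestinal membrane reporter and a differently coloured general membrane reporter into all four strains. Confocal imaging should begin before 340 minutes and repeat about every eight minutes. Scoring belongs at roughly 395–440 minutes, a window she should verify in wild type.

Using the four-cell int1 and germ-cell-associated int5 as guides, she reslices across int2, int3 and int4. She sets the midline by the ventral neurons and the hypodermis between the dorsal muscle quadrants. Any three- or four-cell second ring is listed separately as an intercalation failure.

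She then finds both boundaries in each ring. Rotation requires that both move the same way, giving one roughly dorsal and one roughly ventral cell. Boundaries near the midlines indicate failure, and a single displaced edge is insufficient. Finally, she records direction from the tracked cells. Normally the right cell moves dorsally, clockwise as seen from the anterior.

**Question 3. What can the corrected comparison reveal?**

She should first confirm that most stage-matched wild-type embryos complete rotation and that unc-6 shows nearly universal int3 and int4 failure. Those rings leave almost no room for enhancement, so an equally defective double mutant would not establish a shared pathway. There is more room for change in int2, which turns in about a third of netrin mutants. Those turns are usually reversed, so she must compare normal, reversed and absent rotation separately. Her conclusions will not extend to the posterior rings.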